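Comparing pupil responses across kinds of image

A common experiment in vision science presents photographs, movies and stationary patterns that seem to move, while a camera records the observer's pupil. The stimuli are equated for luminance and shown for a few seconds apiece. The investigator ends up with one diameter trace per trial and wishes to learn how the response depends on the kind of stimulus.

It seems natural to dismiss the opening second or two as light reflex. Yet the traces may share a course for only about a third of a second. Thereafter, movies and photographs can produce dilation while illusions produce a passing constriction. A late average catches only the aftermath and inflates the illusion's score.

The primary measure should therefore be mean diameter from onset to offset, minus the prestimulus baseline, with identical windows across conditions. The short shared portion costs little sensitivity. Supplement this with the slope b in diameter = a + b × time, fitted over approximately 400-650 ms and compared within observers. A fall and rebound can average to zero, but the fall still gives a negative slope. For longer displays, add prespecified early and late means, and always plot complete traces.

These timings are provisional and need checking in pilot recordings, particularly with bright onsets. The cause is also unsettled. Before invoking perception, test non-illusory patterns with matching physical features, including contrast, and compare equally steady fixators who disagree about whether the same image moves.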